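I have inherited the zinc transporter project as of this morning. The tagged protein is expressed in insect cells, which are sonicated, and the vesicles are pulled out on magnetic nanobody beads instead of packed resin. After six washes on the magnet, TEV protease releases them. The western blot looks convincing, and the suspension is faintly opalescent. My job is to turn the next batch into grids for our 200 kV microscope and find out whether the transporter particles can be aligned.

What else will be in that tube? TEV certainly will, and probably loose proteins and membrane scraps that rode along on the beads. A magnet does nothing to change that. Such material could lower contrast across the whole image without my ever seeing a distinct contaminant. Simply concentrating would spare my yield, but would also enrich everything too big to cross the filter.

So I need gel filtration before freezing. At first it seems pointless, since the vesicles will all come out in the void. But I have no need to sort them. I only need them to outrun the small stuff.

I'll keep everything at 4 °C in 50 mM HEPES pH 7.4 with 300 mM KCl. The sonicate gets 15 minutes at 12,000g, a 0.8 µm filter and passage through 10 ml of Q-Sepharose. The flowthrough goes onto the beads for binding, washing and cleavage as before.

Next I'll take the eluate to 0.5 ml on 100 kDa regenerated cellulose, clarify it for 2 minutes at 10,000g and save an aliquot. The rest goes onto Superose 6 Increase 10/300 in elution buffer. I want the void peak, near 8.5–9 ml, though I'll keep later tubes in case tiny vesicles trail. If that peak dwarfs everything else, I mustn't conclude that the input was clean, because scattering exaggerates vesicle absorbance.

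The pool goes down to roughly 30 µl in a 0.5 ml, 100 kDa unit, onto ice and straight to the plunger. I'll glow-discharge R1.2/1.3 grids, with and without ultrathin carbon, for 30 seconds at 15 mA. Each gets 2.5 µl at 4 °C and 100% humidity, a 5-second wait, a 2–5-second blot and liquid ethane.

The evidence is slim, and I don't know what I'll lose. I'll therefore freeze the aliquot too, match vesicle concentration and ice thickness, and judge contrast, spread and 2D classes myself.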